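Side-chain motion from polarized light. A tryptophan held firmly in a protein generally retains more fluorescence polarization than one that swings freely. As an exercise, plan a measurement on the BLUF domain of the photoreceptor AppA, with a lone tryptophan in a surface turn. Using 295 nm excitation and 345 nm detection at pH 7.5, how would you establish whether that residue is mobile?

Begin with a variant lacking tryptophan, measured at the same concentration, pH and settings. AppA's BLUF domain fluoresces substantially at these wavelengths even without tryptophan, so buffer-corrected polarization blends your residue with another emitter. Use ordinary analysis only if the variant's contribution is negligible. When background survives repurification, substitute 7-azatryptophan in the turn, excite at 310 nm and observe at 380 nm. The unlabelled domain shows no band under those conditions. Verify this for your construct, test the labelled protein's activity, and take the polarization from the analogue.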